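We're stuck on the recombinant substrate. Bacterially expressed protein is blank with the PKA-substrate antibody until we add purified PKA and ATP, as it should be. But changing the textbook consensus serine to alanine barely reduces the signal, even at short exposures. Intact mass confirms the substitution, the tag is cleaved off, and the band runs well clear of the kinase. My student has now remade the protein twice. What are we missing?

Most likely PKA is phosphorylating one or more other sites that the antibody recognises. Motif antibodies tolerate partial matches, so one textbook consensus doesn't mean one detected site. Your controls show that the signal is phosphorylation of your protein, and that the mutation is real, so your student can stop remaking it. Purified PKA readily hits weaker sites, so treat any serine or threonine with basic residues just upstream as a candidate. Check beside the mutated serine too, since an adjacent residue can share the same arginines, and look at any linker left after tag cleavage.

The reaction may also be running too far, letting slow sites catch up with the preferred one. Short exposures won't correct that. Compare wild type and mutant at 1, 3, 10 and 30 minutes with tenfold and hundredfold less kinase. An early difference means your serine is preferred. No difference suggests it's one of several sites, or one the antibody sees poorly.

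The quickest decisive test is intact mass on both proteins after the kinase reaction. Each phosphate adds 80 Da, so one fewer on the mutant would support your serine being used despite the blot. A Phos-tag gel is a good alternative.

Then map the sites by LC-MS/MS. Ask for a second protease alongside trypsin, which cuts within basic PKA motifs and can leave peptides too short to identify. Without mapping, mutate the remaining candidates in the alanine background or test truncations. The band may survive every single substitution, so combine them until it reaches background, check that the protein still folds, and restore sites individually to see which are detected. Confirm whichever sites emerge in stimulated cells, since PKA is less selective in a tube.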